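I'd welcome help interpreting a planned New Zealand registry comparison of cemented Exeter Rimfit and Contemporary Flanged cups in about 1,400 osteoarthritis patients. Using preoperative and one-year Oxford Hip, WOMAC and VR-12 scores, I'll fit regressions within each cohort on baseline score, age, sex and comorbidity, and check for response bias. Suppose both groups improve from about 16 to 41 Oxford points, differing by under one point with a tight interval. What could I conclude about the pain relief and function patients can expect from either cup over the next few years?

If a conclusion of similar, lasting benefit proved wrong despite sound adjustment and a clean response-bias check, the unseen step would most likely be the extension from one year to several. Patients might still be recovering at one year, or one cup might deteriorate afterwards. However, most improvement after hip replacement occurs within six months, and mean scores change little between one and five years. Loosening and wear of cemented polyethylene cups generally emerge later and affect few patients early on. As a rough illustration, opening a clinically important five-point gap would require an extra quarter of one group to lose twenty points each. That is implausible for two cemented cups of broadly similar design over this period.

A second route to error is that surgeons choose the cup, so approach, head size or hospital could conceal a true difference. Regressions within each cohort identify predictors of outcome but do not themselves give an adjusted comparison, which requires a pooled model with a term for cup. Even so, hidden confounding would have to be worth several Oxford points and almost exactly cancel the cup effect. With one diagnosis, the same fixation and matching baseline scores, that is unlikely.

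The reasonable conclusion is that both cups give large and clinically equivalent improvements in pain and function, averaging about 25 Oxford points to reach roughly 41 out of 48, with WOMAC and VR-12 physical scores expected to agree. This is measured at one year and can reasonably be expected to persist over the next few years. Individual results will vary with baseline state and comorbidity, and a minority will have continuing pain. Long-term wear and revision rates are separate questions, but expected early pain relief and function give no reason to prefer either cup.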